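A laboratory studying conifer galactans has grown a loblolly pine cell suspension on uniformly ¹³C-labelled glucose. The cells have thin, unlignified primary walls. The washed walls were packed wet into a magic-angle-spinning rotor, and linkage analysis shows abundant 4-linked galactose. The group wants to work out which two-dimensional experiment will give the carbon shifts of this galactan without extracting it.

The usual choice is direct-polarisation INADEQUATE with fast recycling, whose weakness is that it resolves immobile, disordered chains poorly. Whether that matters follows from how the signal arises.

After a delay t, a carbon recovers a fraction 1 − exp(−t/T₁) of its magnetisation. Mobile chains have short carbon T₁ values and largely recover within 2 s, while rigid cellulose stays mostly saturated. Motion also averages local environments, narrowing the lines.

Galactan in conifer compression wood lacks much of this motion, so its broad lines overlap cellulose. Assigning it takes cross-polarisation spin diffusion with 30 ms mixing, followed by subtraction of opposite-wood slices at the galactose C4 shifts.

These pine cells, however, have hydrated primary walls, where galactan is a mobile pectin side chain. The usual experiment therefore applies. Record direct-polarisation INADEQUATE with a 2 s delay. Bonded carbons at shifts a and b share the double-quantum coordinate a + b, so start from C1 near 105 ppm and follow successive pairs through to C6 near 62 ppm.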